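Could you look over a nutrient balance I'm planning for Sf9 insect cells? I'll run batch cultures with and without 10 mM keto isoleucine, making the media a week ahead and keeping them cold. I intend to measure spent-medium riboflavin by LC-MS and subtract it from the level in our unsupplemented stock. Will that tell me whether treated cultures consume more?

Give each medium its own starting measurement. In refrigerated CHO medium, that dose can cut the riboflavin signal by around two-thirds without any cells, so check for a gap in your insect medium too. Your subtraction would count any such gap as consumption.

Assay both finished media at inoculation, calibrating with riboflavin spikes in each. From each starting value, subtract the culture's final value and the loss in matching cell-free medium incubated alongside it. Compare those corrected amounts, and use the stock value for both only if the starting levels agree.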